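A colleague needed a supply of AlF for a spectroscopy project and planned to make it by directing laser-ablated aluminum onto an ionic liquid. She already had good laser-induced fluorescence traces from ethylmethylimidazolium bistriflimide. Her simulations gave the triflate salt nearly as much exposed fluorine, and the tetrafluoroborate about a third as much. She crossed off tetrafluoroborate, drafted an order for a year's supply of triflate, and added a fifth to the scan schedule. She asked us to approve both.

Hold the order, because it rests on the wrong ranking. The anion can change AlF yield more than tenfold, even between salts with similarly exposed CF₃ groups. Expect triflate to give a tenth of the bistriflimide signal or less, and the rejected tetrafluoroborate to roughly match bistriflimide. Competing reactions or loss of AlF probably cause the shortfall, although the mechanism is unproven.

She should rebuild the schedule from a measured signal ratio, r, for each anion. Against bistriflimide with the same cation, the starting values are 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. To preserve signal-to-noise, multiply averaging time by 1/r when signal shot noise dominates, or by 1/r² when background dominates. At r = 0.07, a one-hour scan becomes about 14 or 200 hours.

These values rest on few liquids and one apparatus, so she should check small samples first. She can alternate each with bistriflimide at the same high fluence and integrate over ablation–probe delay, stopping before wall-scattered AlF returns. Unless that check says otherwise, she should buy bistriflimide or tetrafluoroborate.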